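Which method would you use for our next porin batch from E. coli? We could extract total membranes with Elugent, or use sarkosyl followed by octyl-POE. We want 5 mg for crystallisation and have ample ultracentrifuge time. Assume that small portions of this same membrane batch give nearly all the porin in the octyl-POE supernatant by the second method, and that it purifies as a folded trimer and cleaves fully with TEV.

The extra spin might put people off, but you have the machine time. A more serious question with any pre-wash is whether it makes the target harder to recover. Sarkosyl can leave a recombinant porin insoluble in detergent that extracts it from untreated membranes, giving a false impression of misfolding.

For that to matter, your porin would have to remain in the final pellet. On your premise, it dissolves well from these very membranes, and the detergent also permits cleavage.

Use sarkosyl followed by octyl-POE, which works for many porins and clears inner membrane proteins early. Scale up with the same concentrations, times and detergent-to-protein ratios, then purify and cleave as planned.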